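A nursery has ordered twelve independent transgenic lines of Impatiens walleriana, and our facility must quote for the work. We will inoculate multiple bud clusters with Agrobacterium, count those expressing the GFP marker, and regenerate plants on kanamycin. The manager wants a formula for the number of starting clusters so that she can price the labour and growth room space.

Set co-culture at six days before estimating anything, using filter paper with about 40 µL of medium per dish and no agar. Near dryness restrains the bacteria for up to ten days.

Each line requires gene delivery followed by plant recovery. If a fraction p of N clusters fluoresces, and a fraction q of those yields confirmed plants, expect Npq lines. Thus N = 12/(pq), plus a margin. The customary two or three days leaves p near zero, making N enormous. Six or seven raises p to roughly 0.3, giving N ≈ 40/q. That value is provisional, so measure both fractions in a pilot.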